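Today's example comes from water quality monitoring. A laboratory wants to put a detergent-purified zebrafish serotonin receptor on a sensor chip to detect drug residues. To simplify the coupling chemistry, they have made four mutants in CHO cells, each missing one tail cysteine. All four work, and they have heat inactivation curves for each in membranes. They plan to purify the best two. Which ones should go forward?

All four should, alongside wild type. Tail cysteines can carry palmitate, and a receptor that loses it may look healthy until you take the membrane away. Conversely, your worst mutant in membranes may be fine in detergent. We have little evidence on how common this is, so you check. Purify small amounts into the sensor's detergent with identical additives, warm them to about 40 °C, and rank them by the fraction of starting activity left over time. Then find the palmitate by tandem mass spectrometry of unreduced digests, because no melting curve can locate it.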